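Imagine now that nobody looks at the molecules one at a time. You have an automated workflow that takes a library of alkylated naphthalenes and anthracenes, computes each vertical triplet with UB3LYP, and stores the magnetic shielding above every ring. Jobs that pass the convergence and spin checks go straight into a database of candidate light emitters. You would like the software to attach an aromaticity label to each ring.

Which labels will go wrong? Watch the nonaromatic rings. For small acene triplets, UB3LYP pushes NICS(1)zz, the sign-reversed perpendicular orbital shielding one ångström above the ring center, roughly ten to thirty ppm toward antiaromaticity. Your spin check will not catch that, and the shift varies too much to subtract.

So use CASSCF-GIAO with the full π space wherever you can afford it. Everywhere else, have the workflow repeat the job with UHF, which tends to pull the other way. Store labels that agree, and flag modest values straddling zero as probably nonaromatic.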